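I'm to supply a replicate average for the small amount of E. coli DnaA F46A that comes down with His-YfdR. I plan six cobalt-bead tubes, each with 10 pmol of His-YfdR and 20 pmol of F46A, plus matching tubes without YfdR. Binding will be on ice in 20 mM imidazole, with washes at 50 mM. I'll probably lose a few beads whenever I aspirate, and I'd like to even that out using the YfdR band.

Could the prey itself move that band? Wild-type DnaA does raise YfdR recovery, so dividing by bait would hide part of a difference between wild type and mutant. But my only prey is F46A, which leaves YfdR recovery unchanged under these conditions. The band is therefore a fair guide to bead loss.

I'll read both proteins from standard curves, subtract the F46A recovered without bait, and multiply each remainder by mean recovered YfdR divided by that tube's recovered YfdR. Then I'll average the six corrected values as usual.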